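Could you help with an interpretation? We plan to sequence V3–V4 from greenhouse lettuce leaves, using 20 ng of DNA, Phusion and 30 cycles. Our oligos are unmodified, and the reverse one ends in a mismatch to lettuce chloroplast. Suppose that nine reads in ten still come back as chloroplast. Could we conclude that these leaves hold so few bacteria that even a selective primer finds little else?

Your inference assumes that the selection is still operating once the reaction starts. When selection depends on a single wrong base at a primer's tip, that is doubtful, because many polymerases remove wrong bases before extending. The excluded template then rejoins the competition, and wins if it is abundant.

Phusion is one of those polymerases, and leaves are packed with chloroplast DNA. Your supposed result could therefore come from normally colonised lettuce and a primer that has lost its last base. You would be calling the leaves unusually poor in bacteria on the strength of an enzyme's behaviour. I can't promise that this will happen: labs disagree, and in one unexplained case in grapevine galls, suppression holds despite proofreading.

An intact terminal mismatch can nearly eliminate chloroplast without blockers, so preserve it from the outset. Order a phosphorothioate bond between the final two bases, or amplify with non-proofreading Taq. Sequence a few extracts alongside standard 341F/785R, and tally chloroplast, mitochondria and bacteria separately against lettuce references. Chloroplast should fall close to zero. If it doesn't, recheck the alignment, the protection and the polymerase before scaling up or saying anything about bacterial scarcity.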